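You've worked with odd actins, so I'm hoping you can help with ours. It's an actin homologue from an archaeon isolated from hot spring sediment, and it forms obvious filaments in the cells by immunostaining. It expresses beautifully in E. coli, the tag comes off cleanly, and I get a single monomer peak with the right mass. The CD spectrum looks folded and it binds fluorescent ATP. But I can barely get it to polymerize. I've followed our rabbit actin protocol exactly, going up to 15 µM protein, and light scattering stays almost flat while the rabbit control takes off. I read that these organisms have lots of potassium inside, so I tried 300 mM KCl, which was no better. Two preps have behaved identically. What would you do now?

I'd heat it. A rabbit protocol presumably means room temperature, which could be 40 to 60 degrees below where your protein normally works. A thermophile's actin can fold and bind ATP in the cold yet barely assemble, and your quality checks give little reason to blame the preps.

Try 10 to 15 µM protein at the organism's growth temperature, and at 10 and 20 degrees below it, with 100 or 300 mM KCl, 4 mM MgCl2 and 2 mM ATP. Replace Tris, whose pH falls sharply on heating, with 50 mM PIPES or HEPES adjusted to pH 7 at the working temperature. Degas the buffer and cap the cuvette, since bubbles and evaporation spoil scattering traces. Preheat, start with ATP and follow for an hour. Your rabbit control will denature at the higher temperatures, so run it separately.

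Aggregation also scatters light, so include a sample without added nucleotide and check any rise by negative-stain EM. Prepare grids straight from the hot reaction, because filaments may disassemble on cooling. Look at a flat sample too, as short or sparse filaments scatter weakly. If you lack a heated cuvette holder, a gradient PCR block followed by EM makes a good first screen.

If heat isn't enough, I'd next suspect a high critical concentration or the wrong solution conditions. Staying hot, go to 30 to 50 µM protein or add 5% PEG 8000, then screen pH 6 to 8, potassium glutamate up to 1 M, and GTP in place of ATP.

After that, revisit the construct. Check the annotated start site and any residues left by cleavage, and move the tag to the other end if those might disturb a filament contact. Finally, the filaments in cells may need a partner. Add a little cleared native lysate and blot for nucleotide-dependent pelleting of your actin, alongside a lysate-only control. Genes next to the actin gene would be my first candidates to coexpress.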